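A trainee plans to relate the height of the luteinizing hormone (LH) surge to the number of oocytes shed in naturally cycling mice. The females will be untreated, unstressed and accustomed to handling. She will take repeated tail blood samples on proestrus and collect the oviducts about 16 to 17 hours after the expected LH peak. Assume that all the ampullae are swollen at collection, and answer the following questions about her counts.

1. Which step gives her the oocyte number?

She should puncture both swollen ampullae in buffered saline, count the cumulus-enclosed oocytes released, and add the two sides together. In unstressed, untreated mice, that is where the oocytes lie at this hour.

2. When would looking only there give the wrong answer?

It can mislead in mice stressed on proestrus that have flat evening LH and empty ampullae. Most have no oocytes, but an occasional one has some further along, an unexplained finding based on very few animals. An unswollen or empty ampulla therefore calls for opening the whole oviduct, with any lower oocytes reported separately and their timing left unconfirmed.

3. Does repeated tail bleeding put her mice in that position?

It does not. Unstressed, untreated mice have their oocytes in the ampulla even after repeated tail sampling, and the swollen ampullae in her animals fit that pattern. She should count from the ampullae as usual and compare each female's total with her peak LH.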